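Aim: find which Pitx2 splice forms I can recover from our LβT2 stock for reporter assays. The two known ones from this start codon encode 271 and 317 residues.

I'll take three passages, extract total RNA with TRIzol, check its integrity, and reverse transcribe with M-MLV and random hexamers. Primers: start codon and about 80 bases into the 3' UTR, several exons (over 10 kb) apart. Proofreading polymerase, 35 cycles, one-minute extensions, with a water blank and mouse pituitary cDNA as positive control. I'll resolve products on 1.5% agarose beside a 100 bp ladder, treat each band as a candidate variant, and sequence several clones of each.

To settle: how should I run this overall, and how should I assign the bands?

Primers flanking the coding region amplify spliced transcripts carrying both sites, so product length reflects exon content. Carried-over genomic DNA has those sites too, but over 10 kb apart, far beyond a one-minute extension, so it won't supply a false variant.

Run as planned. Three bases per residue, plus the stop codon and UTR, gives roughly 900 bp for the 271-residue form (Pitx2a) and 1,030 bp for the 317-residue form (Pitx2b), easily separated on 1.5% agarose. With a clean blank and positive pituitary lane, assign those bands provisionally and confirm by sequence. Accept additional variants that recur across passages and show proper splice junctions, and choose error-free, in-frame clones for the reporter assays.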